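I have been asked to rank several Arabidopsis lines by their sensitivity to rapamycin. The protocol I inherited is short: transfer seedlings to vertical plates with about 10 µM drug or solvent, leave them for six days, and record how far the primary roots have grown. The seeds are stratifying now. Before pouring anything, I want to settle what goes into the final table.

One number per root will do only if the drug works all week, and I cannot assume that. Rapamycin at this dose can stop inhibiting roots on agar within two days, perhaps by coming out of solution. My totals would then mostly describe recovered growth, squeezing the lines together.

So I need to know when each piece of root grew. I will dot the tip positions on the plate at transfer and at the same hour daily, then scan and trace the segments. For every line and day, I will divide the mean treated segment by the mean segment on that line's solvent plates. Matching the day matters because roots speed up with age.

If those ratios drift back towards 1, I will rank all lines over the same early period, probably two days, and test line by treatment on log growth, allowing for plate. Recovery time gets its own column.

The fading is not well established across media or genotypes, so I will run a pilot first. If inhibition holds steady here, the inherited protocol is adequate.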